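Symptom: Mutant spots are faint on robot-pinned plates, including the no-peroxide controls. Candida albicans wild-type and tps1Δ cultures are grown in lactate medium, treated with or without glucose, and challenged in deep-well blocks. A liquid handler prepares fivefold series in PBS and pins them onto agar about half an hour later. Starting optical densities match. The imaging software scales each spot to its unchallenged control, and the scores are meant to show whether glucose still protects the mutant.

Likely cause: Cells may be dying in the dilution plate. This trehalose-deficient mutant tolerates PBS poorly, seemingly because of hypoosmotic shock, and half an hour on the deck is long enough to matter. Scaling removes the loss only when challenged and control wells lose equal proportions. Otherwise, even the direction of the glucose effect can be wrong. A heavier inoculum darkens the spots but leaves this bias.

Check: Fill neighboring rows with PBS, fresh medium and 1 M sorbitol. Run every combination of strain and treatment through all three, wait for the longest deck time, and spread samples for colony counts. Express recovery relative to medium. A shortfall in PBS implicates the buffer, whereas equal counts with smaller colonies suggest slow growth.

Remedy: If sorbitol recovers cells well, load it into all dilution and wash reservoirs, and pin promptly. Use matched prototrophs, and lower the mutant's peroxide dose until changes in either direction are visible. Rerun the affected plates before scoring trehalose as unnecessary, because no established factor can repair the old scores.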